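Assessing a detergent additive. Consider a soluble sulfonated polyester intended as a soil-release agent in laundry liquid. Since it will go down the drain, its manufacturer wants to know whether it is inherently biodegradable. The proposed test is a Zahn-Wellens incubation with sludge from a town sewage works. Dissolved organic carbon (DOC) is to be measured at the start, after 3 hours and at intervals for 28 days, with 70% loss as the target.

The incubation needs a second measurement, oxygen uptake. A polyester of this kind can show little adsorption at 3 hours and go on to meet the DOC target with only about a third biodegraded, judged by oxygen consumed. Carbon that leaves solution later counts as lost whether or not it has been oxidized.

Make both measurements on one set of sealed pressure-sensor bottles fitted with NaOH traps. Use washed sludge at about 100 mg/L solids and polymer at 25–40 mg/L DOC. Leave headspace oxygen for the polymer plus 1–1.3 mg per mg solids. Incubate duplicates, blanks, a reference and toxicity controls in darkness at 22–25 °C for 28 days. Measure initial and final DOC after centrifugation and 0.45 μm filtration, then calculate:

Biodegradation (%) = 100 × (test oxygen uptake − blank uptake) / theoretical oxygen demand of the dose.

If DOC removal is high but this value is low, confirm that oxygen was not limiting and report the excess as removal without demonstrated mineralization. Pass the additive only when the oxygen value reaches 60%.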